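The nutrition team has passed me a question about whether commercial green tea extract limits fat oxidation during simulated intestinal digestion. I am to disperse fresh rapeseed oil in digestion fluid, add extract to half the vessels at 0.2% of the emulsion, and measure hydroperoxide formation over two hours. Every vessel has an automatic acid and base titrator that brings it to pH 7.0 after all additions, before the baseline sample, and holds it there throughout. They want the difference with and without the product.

Is a plain with-and-without comparison enough here? The case in which it misleads is one where the extract gets to set the pH of the water. That happens in milk-free margarine, where about 0.2% of a commercial green tea extract moves the water phase from nearly 8 to a little over 4. Treatment and blank then differ in acidity as well as in antioxidant.

In my vessels, the titrator sets the pH. Both groups are at 7.0 before I take the baseline, and they stay there until the last sample. It makes no difference whether any acid comes from the leaf, was added by the manufacturer or forms during the run, because it is neutralized in each case. The extract-free vessels are therefore already the right control, and the team is asking about the product as a whole.

I'll run the design as given, with replicate vessels in random order, subtract each vessel's baseline, and report the difference in hydroperoxide formation as the extract's effect under these digestion conditions.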